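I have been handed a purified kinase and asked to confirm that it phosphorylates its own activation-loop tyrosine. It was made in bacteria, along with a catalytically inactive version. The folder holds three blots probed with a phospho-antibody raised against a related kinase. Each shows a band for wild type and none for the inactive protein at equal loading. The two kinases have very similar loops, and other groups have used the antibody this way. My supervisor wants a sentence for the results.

Before naming the residue, I need to see what this antibody does when that tyrosine is replaced by phenylalanine. The inactive protein lacks autophosphorylation everywhere, so its lane would be blank whichever phosphotyrosine the antibody binds. Similar loops, earlier use and three matching blots leave that ambiguity intact.

I'll express the site mutant alongside both existing constructs and probe with our antibody, a general phosphotyrosine antibody and one for total kinase. I'll take the inactive lane as background and divide by total kinase wherever that is clearly measurable.

If the mutant keeps the band, the antibody isn't site-specific here. I can't rescue it by subtraction, since the substitution may change activity too. If the band goes, I must check that the mutant still autophosphorylates elsewhere, or I may just have made another dead enzyme. An unclear outcome means tandem mass spectrometry.

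For today, I'll name the antibody and write: "Wild-type but not inactive kinase was detected at equal loading, indicating tyrosine autophosphorylation. These blots do not identify the residue."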